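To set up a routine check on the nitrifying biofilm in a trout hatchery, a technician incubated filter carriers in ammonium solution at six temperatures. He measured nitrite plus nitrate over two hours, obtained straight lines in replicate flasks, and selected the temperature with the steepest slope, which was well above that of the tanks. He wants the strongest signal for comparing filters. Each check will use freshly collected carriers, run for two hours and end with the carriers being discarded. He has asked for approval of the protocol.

The choice is sound. A warm optimum in cold-adapted nitrifiers deserves suspicion when it is meant to describe continued growth, because cells can start quickly at a temperature where they would slow over successive generations. Establishing a growth optimum therefore takes at least three passages with stable rates.

Here the carriers are thrown away after two hours, and every check begins with fresh material. No population has to persist at the assay temperature. His incubations covered the whole period of intended use, and the straight lines show that activity lasted through it.

He should go ahead, calculating each rate as the slope of nitrite plus nitrate concentration against time, multiplied by liquid volume and divided by the number of carriers. Ammonium, pH, aeration and temperature should be the same for every filter, and each run should include a flask without carriers. The protocol can be approved, with the result labeled as potential ammonia oxidation activity at the stated temperature.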